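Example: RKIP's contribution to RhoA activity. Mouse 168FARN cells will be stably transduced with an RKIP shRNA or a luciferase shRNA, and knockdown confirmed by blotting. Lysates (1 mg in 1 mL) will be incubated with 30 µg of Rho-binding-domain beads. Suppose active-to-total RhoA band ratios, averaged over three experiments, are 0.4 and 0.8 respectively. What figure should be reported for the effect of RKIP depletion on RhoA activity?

Let's start with the arithmetic: 0.4 divided by 0.8 is 0.5. Now suppose that halving turns out to be wrong, even though the knockdown blot and luciferase control looked fine. Which step could have fooled us?

We could have run out of beads, which would compress the difference. But 30 µg of a roughly 35 kDa binding-domain fusion is nearly a nanomole, while 1 mg of lysate holds roughly tens of picomoles of RhoA at most, only some of it GTP-bound. Most of the bait would have to be dead before capacity mattered. Nor does 0.8 mean we are near a ceiling of 100% active, since the ratio depends on how much input we load and how we expose the blot.

Further back is the hairpin itself. The blot shows that RKIP fell, and the luciferase hairpin covers transduction and selection, but neither would reveal an unintended target of the RKIP sequence. To explain our result, that target would have to regulate RhoA and be repressed enough to produce much of a twofold change. That can happen, and repeating the same hairpin won't exclude it. However, most off-target repression is modest, and RKIP is a signalling regulator that could plausibly affect RhoA. With nothing here pointing elsewhere, RKIP loss is the likelier cause. A second hairpin or an shRNA-resistant rescue would strengthen that attribution.

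So we report that RKIP knockdown reduced RhoA activity by about 50% relative to the luciferase shRNA control, measured as GTP-bound RhoA normalised to total RhoA (0.4 versus 0.8, mean of three experiments). Equivalently, activity was 0.5 times the control level.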